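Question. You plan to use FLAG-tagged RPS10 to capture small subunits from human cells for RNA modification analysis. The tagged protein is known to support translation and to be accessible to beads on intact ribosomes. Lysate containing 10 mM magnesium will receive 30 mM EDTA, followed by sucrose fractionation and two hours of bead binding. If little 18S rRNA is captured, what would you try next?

Model answer. A buried or disruptive tag is the usual suspect, but this one is both functional and accessible.

More significant is that the handle must stay attached through a dissociation and a separation. Conditions that weaken binding release the less secure components, and fractionation then removes them, as though they had never belonged. Oppositely charged proteins can part in this way during gel filtration, when salt screens their attraction and the column draws them apart.

Here magnesium withdrawal loosens the rRNA, and the gradient separates the subunit from its handle. Poor capture could be misread as poor subunit recovery, and more beads would not help.

Limited evidence from human lysate indicates that 30 mM EDTA strips essentially all RPS10 from the small subunit, so the tagged form probably goes too. Run treated and untreated gradients, retain the top fractions, and compare FLAG signal with 18S rRNA throughout. Release should put full-length protein near the top and intact 18S further down. Switching blindly to another protein is unsafe, since RPLP0 also partly leaves its subunit. Locate both subunits by 18S and 28S, and take RNA directly from the 18S peak.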